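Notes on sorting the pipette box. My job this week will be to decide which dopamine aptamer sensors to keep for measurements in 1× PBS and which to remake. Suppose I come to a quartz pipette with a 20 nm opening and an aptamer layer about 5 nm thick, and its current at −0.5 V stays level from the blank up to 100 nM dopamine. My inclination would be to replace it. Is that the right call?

A level trace at negative bias wouldn't normally be enough for me. With an opening near 10 nm, the dopamine response shows up as a fall in the smaller, positive-bias current, so I would read such a pipette at +0.5 V before judging it.

But this opening is 20 nm, and at that width the dopamine response disappears. Reversing the voltage won't recover it. Adding more dopamine makes no sense either, since 100 nM is already about a hundred times what saturates a working sensor in PBS. Whether or not the coating went well, the tip is the wrong size.

So this is an ordinary remake. I'll adjust the puller to give openings of about 10 nm, which suit a 5 nm layer, and coat fresh tips. Those will get sweeps from −0.5 to +0.5 V in repeated blanks and in standards starting at femtomolar levels. I'll calibrate their fractional change at +0.5 V, expecting a loss of about a tenth at saturation.

I'll replace the 20 nm pipette.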